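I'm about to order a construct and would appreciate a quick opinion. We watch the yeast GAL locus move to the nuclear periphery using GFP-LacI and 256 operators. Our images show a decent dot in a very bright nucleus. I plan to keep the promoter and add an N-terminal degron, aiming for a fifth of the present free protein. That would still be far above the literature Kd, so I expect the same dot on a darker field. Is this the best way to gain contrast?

Get your fivefold reduction from a weaker promoter and keep the protein stable. A degron can destroy LacI while it is bound, adding the degradation rate to the off-rate: Kd,app = (koff + kdeg)/kon. Because LacI lets go slowly, your dot could be tenfold or more dimmer than with stable protein at the same background. The literature Kd misses this. Try several weak promoters, plot spot intensity against nuclear background, and take the weakest near the plateau. The penalty varies, so judge any degron version by imaging it at matched background.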